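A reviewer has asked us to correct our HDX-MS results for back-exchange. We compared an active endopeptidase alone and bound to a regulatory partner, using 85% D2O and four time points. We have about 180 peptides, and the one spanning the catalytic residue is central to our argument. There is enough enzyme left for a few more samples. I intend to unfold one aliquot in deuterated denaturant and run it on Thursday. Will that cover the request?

Use two aliquots. A protease can digest itself even in 6 M guanidine, leaving gaps in your control that no change of quench will repair. A covalent inhibitor can prevent this but may conceal the catalytic peptide your argument needs.

On Thursday morning, treat aliquot A, still folded, with a tight-binding active-site inhibitor. Begin with 13 molar equivalents for 30 minutes at 25 °C and verify that activity is gone. Add matching solvent to aliquot B.

Next, bring both into 6 M deuterated guanidine with reductant at 85% deuterium. After about three hours at 25 °C, run them under your original conditions.

Then inspect peptides containing residues your enzyme cuts at, including its weaker preferences. Those depleted in B but preserved in A, relative to the undeuterated run, indicate self-cleavage. How widely this affects proteases is unknown, so you may find none.

Finally, report 100 × (m − m0)/(mFD − m0), with m the labeled centroid and m0 the undeuterated one. Take the control centroid, mFD, from A for affected peptides and from B for the catalytic peptide. If B lacks it too, its uncorrected uptake still supports your comparison of states.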